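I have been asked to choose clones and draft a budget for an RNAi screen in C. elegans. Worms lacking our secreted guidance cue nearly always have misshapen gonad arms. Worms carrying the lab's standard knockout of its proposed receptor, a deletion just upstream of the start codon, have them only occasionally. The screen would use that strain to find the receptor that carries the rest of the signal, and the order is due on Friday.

A budget drafted today could commit months to finding a receptor that does not exist. The "rest of the signal" is inferred from a strain whose reading frame is intact, so it might be passing through a small remaining supply of the known receptor. Hits would not reassure me either, because knockdowns in the same pathway and in parallel ones can both enhance a partial allele.

I will make the screen conditional and budget first for deleting the whole coding region. I will blot wild type and both receptor strains during gonad migration, using an antibody that covers the predicted products. Once protein loss is confirmed, I will score those three alongside the cue null for the frequency and severity of defects, then confirm with another marker and a rescuing transgene.

If the full deletion is as bad as losing the cue, the reason for this screen disappears. If it is still milder, I will order the clones and screen in the new strain. Friday's order is for editing and blotting reagents.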